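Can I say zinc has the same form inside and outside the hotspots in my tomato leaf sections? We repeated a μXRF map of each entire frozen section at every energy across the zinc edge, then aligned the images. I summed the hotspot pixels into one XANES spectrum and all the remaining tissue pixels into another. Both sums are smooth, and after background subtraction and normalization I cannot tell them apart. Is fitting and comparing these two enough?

Yes, that comparison supports your conclusion for these sections.

The case to worry about is one where someone parks the beam at a handful of positions outside the hotspots and keeps those with a decent edge. That tends to select moderately zinc-rich tissue. Such points can match the hotspots even though the faint majority of the leaf binds its zinc differently, and it takes a bulk spectrum or a deliberate measurement of the faint tissue to find out.

You summed all the remaining pixels, so nothing was selected for signal quality. Pixels too weak to interpret alone still contributed according to their zinc content. If a large dilute pool had a distinctly different spectrum, it would have changed your second sum. Added together before normalization, your two sums are effectively the bulk spectrum of the section.

Go ahead and fit both with the same references, energy calibration and fitting range. Show the overlay and give the fractions with their uncertainties. If those agree, state that average zinc speciation is indistinguishable inside and outside the hotspots.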